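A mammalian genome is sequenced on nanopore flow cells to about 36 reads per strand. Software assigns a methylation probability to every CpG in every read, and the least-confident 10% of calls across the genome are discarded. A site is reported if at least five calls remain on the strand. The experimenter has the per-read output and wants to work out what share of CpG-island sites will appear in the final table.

The discarded calls are chosen by confidence, which depends partly on the local sequence shared by every read of a site.

Give each site N calls and its own failure probability q. Its passing count is then approximately V ~ Binomial(N, 1 − q). If q were 0.1 everywhere, 36 calls would leave about 32, and almost nothing would drop out. But the threshold fixes only the average q. At q = 0.95, about two calls survive, and even doubled depth usually leaves fewer than five.

Dropout therefore depends on how many sites have high q, which mean coverage cannot reveal. Count it directly, keeping one genome-wide threshold and strands separate:

Filter dropout = count(N ≥ 5 and V < 5) / all sites in the context.

Calculate this for islands, promoters and GC-content bins, reporting N < 5 separately.

Until you have counted, allow roughly 10% for islands, a thinly supported figure that may change with the caller. Losses appear to favor unmethylated sites, so averages over survivors may overstate methylation.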